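Sixteen clusters of simulated probe molecules mark a promising drug pocket when FTMap examines a soluble protein. In G protein-coupled receptors, many real regulatory pockets attract fewer, probably because the probes are spread among competing spots. Insisting on sixteen throws those pockets away.

Protein biochemists suffer a similar loss when they insist that two partners each pull the other out of an extract. True subunits of a membrane complex often manage it only one way, perhaps because an antibody cannot reach its tag. In both fields, a common trait of positives has been mistaken for a necessary one.

**Worked case.**

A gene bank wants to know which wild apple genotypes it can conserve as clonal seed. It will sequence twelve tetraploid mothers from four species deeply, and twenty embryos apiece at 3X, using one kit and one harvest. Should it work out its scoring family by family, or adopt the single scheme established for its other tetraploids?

A single scheme assumes that true cases look alike everywhere. Where they don't, the mistakes pile up in one group. The required match to the mother is this screen's sixteen clusters, and an unusual tree's clones are its rejected subunits. The bank could record that tree as outcrossing and needlessly rule out seed storage.

Begin family by family. Certain apple genotypes disagree with their own DNA enough to imitate paternal alleles, even when ploidy, depth and chemistry are held constant. The cause is unknown, so each baseline must be measured. Include one to three 3X replicates of each mother alongside her embryos, and compare their homozygous match scores across mothers. Share a fifth-percentile cutoff among trees whose replicates agree, and fit a separate one for any group that falls below them.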